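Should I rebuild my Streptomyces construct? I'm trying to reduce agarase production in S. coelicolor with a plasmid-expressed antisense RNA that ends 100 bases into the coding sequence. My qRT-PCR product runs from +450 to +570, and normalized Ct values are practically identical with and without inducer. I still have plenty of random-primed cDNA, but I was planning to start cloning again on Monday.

Calling this a failure could mean discarding a working construct. Antisense can remove the signal at its binding site yet spare the downstream RNA you measured. Retest your cDNA with a forward primer around +10 to +30 and a reverse around +160 to +200. Keep that reverse primer wholly outside the targeted stretch, or you'll amplify antisense and plasmid too. Reports are mixed, and this may not apply to Streptomyces, so run your old pair alongside. If only the new signal falls on induction, that points to local knockdown.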